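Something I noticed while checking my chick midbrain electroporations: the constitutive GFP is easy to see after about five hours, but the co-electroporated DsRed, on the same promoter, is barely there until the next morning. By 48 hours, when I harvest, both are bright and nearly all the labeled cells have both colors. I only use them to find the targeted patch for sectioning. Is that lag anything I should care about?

No, that lag is normal and doesn't matter for what you're doing. DsRed takes much longer than GFP to mature into its fluorescent form, so even when both proteins are made at the same time, green appears within hours and red often needs until the next day. Having both bright in nearly all the same cells at 48 hours tells you the co-electroporation is working well.

Carry on as you are, using GFP for any early check of targeting and either color to find the patch at harvest. Just don't discard an embryo on the first day because it lacks red. If you ever need a red marker for much earlier harvests, a faster-maturing one such as mCherry would be the simple swap.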